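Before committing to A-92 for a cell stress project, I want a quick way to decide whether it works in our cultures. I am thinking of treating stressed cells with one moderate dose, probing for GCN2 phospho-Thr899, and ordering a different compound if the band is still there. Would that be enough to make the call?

No, you could discard a working drug. In UVC-exposed U2OS cells, A-92 prevents the phospho-eIF2α rise at a dose that largely spares Thr899, though not every lab finds this. Check both sites, normalized to their total proteins, across twofold doses with and without stress, and use GCN2-deficient cells to confirm that the rise needs GCN2. If slight leftover activity is enough to maintain Thr899, even strong inhibition would leave a band. Should only the eIF2α response disappear, keep A-92 and first try the lowest dose that prevents it without raising phospho-eIF2α in unstressed cells.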